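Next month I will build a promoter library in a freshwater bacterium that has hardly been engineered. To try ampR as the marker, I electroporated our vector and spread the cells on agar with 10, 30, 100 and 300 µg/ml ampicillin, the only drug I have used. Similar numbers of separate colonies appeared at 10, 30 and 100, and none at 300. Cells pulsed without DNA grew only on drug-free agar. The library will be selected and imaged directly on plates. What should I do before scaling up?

Confirm the colonies and carry on with ampicillin. In an unfamiliar host, a single antibiotic series can mislead when marked and unmarked cells stop growing together. People then abandon ampR, although carbenicillin, liquid medium or finer dose intervals might have revealed protection. Here, your no-DNA cells were inhibited at every dose, while the transformation gave colonies from 10 to 100 µg/ml. You have no failure to explain, and that wider search would not change your choice.

First, purify several well-separated colonies on ampicillin agar and check that they contain the vector. Restreaking before PCR helps you avoid detecting DNA left over from the electroporation.

Second, adopt 30 µg/ml as the working concentration. It is well above a dose that suppresses untransformed cells and well below one that transformants tolerate, so small pouring errors should not matter. You do not need growth at 300 µg/ml.

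Third, prepare the library plates with the same medium and a fresh ampicillin stock. Add the drug after the agar has cooled enough to handle, refrigerate the plates and use them promptly.

Fourth, transform a small portion of the actual library, keeping your recovery time unchanged, and spread several dilutions. Include cells without DNA again to check the new batch of plates. Divide the number of clones you need by the number you can comfortably image per plate to work out how many plates to use.

Fifth, scale up at a dilution that gives separate colonies, and image them as soon as they are large enough. β-lactamase destroys nearby ampicillin, so crowding or long incubation can allow plasmid-free satellites to appear. Restreak any clones you want to keep.

Finally, once the vector check passes, write in your methods that ampR selects in this strain on this agar at 30 µg/ml ampicillin. That covers everything your library requires.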